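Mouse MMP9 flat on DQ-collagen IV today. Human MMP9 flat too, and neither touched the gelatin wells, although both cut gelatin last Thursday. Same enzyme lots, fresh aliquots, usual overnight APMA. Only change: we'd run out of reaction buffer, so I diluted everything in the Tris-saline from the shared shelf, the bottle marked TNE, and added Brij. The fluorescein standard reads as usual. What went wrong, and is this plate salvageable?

The TNE is almost certainly the culprit. The E stands for EDTA, usually 1 mM, which strips the zinc and calcium that MMP9 needs. That explains both enzymes failing on both substrates while the fluorescein reads normally.

The plate is not salvageable for quantitative data, so I would repeat it:

1. Make 50 mM Tris, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35, pH 7.5.
2. Remake every enzyme and substrate dilution. Activated stock that never met TNE should be usable, but if you activated in TNE, start fresh aliquots tonight.
3. Before filling the plate, test both enzymes on gelatin in the new buffer and in TNE. A rise only in the new buffer within 30 to 60 minutes confirms the cause. If both stay flat, reactivate with fresh APMA.

For a qualitative rescue, check the bottle's EDTA concentration, then add 10 mM CaCl2 and roughly one equivalent of ZnCl2 per EDTA to a few wells. Recovery is unreliable because too little zinc stays chelated and excess zinc inhibits.

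Keep the gelatin wells in the repeat and judge recovery by them. DQ-collagen IV is a much slower substrate, and even healthy mouse MMP9 may stay flat on this human collagen while the human enzyme gives a signal.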